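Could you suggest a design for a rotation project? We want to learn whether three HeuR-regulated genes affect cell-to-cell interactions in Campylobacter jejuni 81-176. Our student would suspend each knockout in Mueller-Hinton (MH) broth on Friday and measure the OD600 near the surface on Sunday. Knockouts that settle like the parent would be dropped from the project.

Default to MH with 0.002% Tween-20, and read on Saturday, at 24 hours. That repeatably exposes the partial flagellar defect of the NCTC 11168 cjridA knockout grown on MH agar. Plain MH, PBS and 48-hour readings apparently miss it, though this is not well documented.

Include the parent and an aflagellate pseC mutant. From 5 mL at OD600 1.0 in glass, remove and read the top 1 mL. Leave the remainder undisturbed in air at room temperature, reread the top 1 mL, and calculate the percentage lost. Success in your strain isn't assured, so pilot all three media with separate tubes at 2, 6, 24 and 48 hours.

Why should Tween-20 help? We can only guess. It may loosen adhesion enough to reveal a rate difference, or both strains may simply finish settling in plain media before anyone looks.

Keep a plain medium if it shows a gap, and verify detergent-only gaps by complementation. If none appears, check microscopy and motility, including on MH agar, before dropping a knockout.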